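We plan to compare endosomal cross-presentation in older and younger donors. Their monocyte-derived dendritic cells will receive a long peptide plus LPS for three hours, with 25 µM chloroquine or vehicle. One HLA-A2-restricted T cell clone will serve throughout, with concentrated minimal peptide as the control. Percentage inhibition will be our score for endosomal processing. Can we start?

Your control tests the cells under the most forgiving conditions available. Where output is already at its maximum, healthy and compromised systems tend to score alike. In immunodeficient mice, a poorly colonising Borrelia mutant can reach the same numbers as its parent, probably because both near an upper limit, yet fall far behind at a lower dose.

Concentrated peptide is probably just as forgiving of missing MHC-I. Your score would then exaggerate endosomal processing, and an age difference in MHC-I loss could masquerade as a difference in route.

There is some evidence that three hours in 25 µM chloroquine lowers surface HLA-A2 with that control unaffected, so amend the plan first. Stain identically treated cells from every donor and calculate the drug-to-vehicle ratio after subtracting background. Add minimal peptide titrated to match the long-peptide response. If HLA-A2 declines, call your score "chloroquine sensitivity". Finally, include an arm without LPS and assign each arm's route separately, adding 0.25 µM epoxomicin and 10 µM MG132 conditions, since simultaneous TLR4 stimulation can introduce proteasome dependence.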